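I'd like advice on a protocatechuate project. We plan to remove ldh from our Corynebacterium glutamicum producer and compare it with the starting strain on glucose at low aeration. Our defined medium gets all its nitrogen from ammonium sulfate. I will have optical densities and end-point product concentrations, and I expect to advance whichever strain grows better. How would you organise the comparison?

Don't select on growth alone. In oxygen-limited C. glutamicum making 3-amino-4-hydroxybenzoate, a Δldh strain grows poorly without urea yet outproduces its parent, and urea improves its growth. That evidence covers one strain, so check it for protocatechuate.

Grow both strains with and without urea, in replicate, comparing doses at identical stirring, airflow and volume. Measure biomass and titre. If urea helps growth without costing titre, use it for both in fed-batch. If it does nothing, still keep a slow grower with good titre. Advance the winner on fed-batch titre and yield in the same medium.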